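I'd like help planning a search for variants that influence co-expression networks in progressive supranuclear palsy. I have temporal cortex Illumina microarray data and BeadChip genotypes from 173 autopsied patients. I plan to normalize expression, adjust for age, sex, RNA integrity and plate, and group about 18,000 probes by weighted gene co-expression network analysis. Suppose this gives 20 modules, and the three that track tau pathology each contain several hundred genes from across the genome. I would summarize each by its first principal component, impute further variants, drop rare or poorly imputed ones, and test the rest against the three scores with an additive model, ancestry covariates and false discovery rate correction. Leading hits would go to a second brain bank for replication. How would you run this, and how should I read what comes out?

Each module score is built from its member genes, so a variant regulating just one nearby gene could in principle look like a network regulator. With several hundred genes, however, each carries well under roughly 1% of the total weight. Even a strong local effect would barely move the score, and because your genes span the genome, one locus cannot directly supply much of it. Your design is sound on this point.

I would run it as planned. Keep variants with minor allele frequency above about 5% and imputation r² above about 0.8, remove related individuals and sample outliers, and regress each score on allele dosage plus a few ancestry components. Inspect the quantile-quantile plots, apply false discovery rate correction across all three scans together, and clump correlated hits into loci.

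With 173 brains, a variant must explain roughly 20% of a score's variance to have a good chance of genome-wide significance. Expect few hits or none, and don't take an empty result as excluding modest effects.

For replication, fix the variants, gene lists and weights beforehand, then require the same direction of effect and significance corrected for the number of loci tested. Effects will probably shrink. A replicated hit marks a locus associated with the coordinated expression of a tau-related module, and it is a good starting point for fine-mapping and testing whether it also influences tau burden.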